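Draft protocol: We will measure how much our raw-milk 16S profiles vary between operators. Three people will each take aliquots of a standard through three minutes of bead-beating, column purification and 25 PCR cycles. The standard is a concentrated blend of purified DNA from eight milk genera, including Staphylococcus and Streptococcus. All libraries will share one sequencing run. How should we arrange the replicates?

Comments: Reagent contamination, the usual fear with milk, matters little with such concentrated input.

You do rely on one treatment to recover many different organisms. That can undercount whichever are hardest to open. In raw milk, beating without prior enzymes can under-represent Staphylococcus and Streptococcus, probably because some walls survive, though labs disagree and anyone extracting cells should check. Replicates could then agree closely on a distorted profile.

But that requires DNA enclosed in cells, and yours is already free. Keep the extraction as drafted for this standard, and report the result as operator variation in the steps after lysis, since free DNA cannot show differences in breaking cells.

1. Give each operator six aliquots, split across three days.
2. Include the routine blank in each batch.
3. Randomise positions on the PCR plate.
4. Compare variation in genus proportions within and between operators.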